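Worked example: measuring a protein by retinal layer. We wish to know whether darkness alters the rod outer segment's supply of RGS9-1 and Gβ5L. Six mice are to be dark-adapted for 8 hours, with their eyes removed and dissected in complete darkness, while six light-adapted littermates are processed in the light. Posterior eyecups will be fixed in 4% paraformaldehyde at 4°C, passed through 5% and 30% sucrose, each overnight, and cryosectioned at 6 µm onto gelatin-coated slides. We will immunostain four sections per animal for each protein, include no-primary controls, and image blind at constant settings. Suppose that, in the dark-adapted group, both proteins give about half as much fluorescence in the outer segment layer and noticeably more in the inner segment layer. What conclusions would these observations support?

Let's put both changes on the board: outer segment signal halves, and inner segment signal rises. Could dissection in darkness have torn off fragile outer segments? We would need to lose about half the material consistently across the dark group, which should leave visibly thin or ragged layers. That loss also would not brighten the inner segments at constant settings, so it is a poor explanation.

Could darkness instead hide the epitopes? We would need both antibodies to lose access in one compartment while gaining it in another. The proteins form a complex, so their staining is not fully independent, but redistribution explains the opposing changes more simply.

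We can reasonably conclude that lighting affects where both proteins reside, with less RGS9-1 and Gβ5L in outer segments and more in inner segments after 8 hours of darkness. Their parallel behaviour is consistent with relocation as a complex, although we have not shown that they travel together or tracked individual molecules. We should report the twofold fall as a change in fluorescence, which only approximates the change in protein amount.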